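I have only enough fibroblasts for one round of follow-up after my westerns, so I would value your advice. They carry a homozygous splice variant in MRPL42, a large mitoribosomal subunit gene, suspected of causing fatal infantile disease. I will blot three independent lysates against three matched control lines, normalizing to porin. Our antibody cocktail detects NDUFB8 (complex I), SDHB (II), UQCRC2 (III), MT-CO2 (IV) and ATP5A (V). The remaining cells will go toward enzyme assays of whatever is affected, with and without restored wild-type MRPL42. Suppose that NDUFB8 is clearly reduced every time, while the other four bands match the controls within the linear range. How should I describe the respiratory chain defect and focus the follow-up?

A reproducible fall in NDUFB8 would be good evidence of reduced complex I, because that subunit is unstable when assembly fails. Lower mitochondrial content in the patient line would not explain it, since you normalize to porin and the other bands hold steady. Saturation is also an unlikely reason for those normal bands, given that you are within the linear range. Genetic background does differ between one patient and three controls, but restoring wild-type MRPL42 addresses that.

The harder question is whether a band that matches the controls represents an equally functional complex. The mitoribosome makes thirteen proteins, with seven in complex I, one in III, three in IV and two in V. A faulty large subunit therefore threatens all four, and complex I may simply show it first. SDHB should be spared because complex II is entirely nuclear encoded. ATP5A can persist in an assembled F1 portion without the mitochondrially encoded subunits, and UQCRC2 is only an indirect guide to cytochrome b supply.

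MT-CO2 seems more reassuring because the mitoribosome makes it. However, its abundance reflects both synthesis and turnover, and a denaturing blot counts the protein whether or not it sits in a working enzyme. Complex IV also needs MT-CO1, MT-CO3 and correct assembly, so its activity could be reduced behind a normal band. If you spent the remaining cells on complex I alone, you could obtain a convincing rescue and still misclassify a combined deficiency as an isolated one.

I would describe the result as reduced abundance of a complex I subunit, compatible with impaired mitochondrial translation, with the functional extent still undetermined. I am confident the blot cannot establish an isolated defect, and I consider hidden complex IV deficiency a substantial risk. Assay both I and IV in control, patient and rescued cells, with citrate synthase for normalization, then use any remaining material for II, III and V. Let those activities decide what you call the defect.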